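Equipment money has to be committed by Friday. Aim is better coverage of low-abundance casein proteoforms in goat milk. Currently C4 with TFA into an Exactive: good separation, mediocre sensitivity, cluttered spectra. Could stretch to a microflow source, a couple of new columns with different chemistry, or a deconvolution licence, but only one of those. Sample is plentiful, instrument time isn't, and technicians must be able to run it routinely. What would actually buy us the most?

I'd buy the columns, choosing ones that let you drop TFA. It is probably behind both complaints, since it suppresses ionisation and spreads each proteoform over adducts 114 Da apart. Removing it costs no extra run time and changes little for your technicians.

Get two wide-pore 2.1 mm columns designed for proteins in weak acids. I'd choose a superficially porous polyphenyl or diphenyl phase and a charged-surface C4, with guards. Start with 0.1% difluoroacetic acid (DFA), 0.25 mL/min, 60 °C and roughly 25 to 50% acetonitrile over 30 minutes. Then try 0.05% DFA or 0.1% formic acid for more signal, and keep either if the separation holds.

Before Friday, spend half a day on your present C4. Run one pooled sample in TFA, flush thoroughly, then repeat in DFA and formic acid. Compare signal-to-noise for a few minor proteoforms and look for the 114 Da ladders shrinking. Cleaner spectra with poorer separation make the case for new columns. Residual TFA will make this test understate the gain.

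If your Exactive has the HCD collision cell, also run the TFA and DFA conditions with All Ion Fragmentation (AIF) at its lowest energy. This can strip acid adducts that survive in-source CID, returning their signal to the parent without changing the separation. It may not suit caseins, so check that the on/off pairs show no extra backbone fragments or phosphate loss (80 or 98 Da).

If DFA, AIF or the two together give you both clean spectra and good separation on your existing C4, buy the licence instead, provided data processing is a bottleneck. It can make batch reporting much easier, but it cannot recover suppressed ions, so try the free UniDec or FLASHDeconv first. Microflow comes last because its main advantage is sensitivity from limited sample. You can simply inject more, and it is less forgiving of milk residues.

Use that plentiful sample, too. Skim it, precipitate the caseins near pH 4.2, and redissolve in fresh 8 M urea with 20 mM DTT at pH 8, without heating, to avoid carbamylation. Increase the load until the peaks broaden. If minor forms still hide beneath beta-casein, offline anion exchange fractionation is the next step, reserved for a pooled sample to limit instrument time.

Ask for low-adsorption column hardware when you order. Highly phosphorylated caseins stick to steel and pick up iron, so this could help with the very forms you're missing.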